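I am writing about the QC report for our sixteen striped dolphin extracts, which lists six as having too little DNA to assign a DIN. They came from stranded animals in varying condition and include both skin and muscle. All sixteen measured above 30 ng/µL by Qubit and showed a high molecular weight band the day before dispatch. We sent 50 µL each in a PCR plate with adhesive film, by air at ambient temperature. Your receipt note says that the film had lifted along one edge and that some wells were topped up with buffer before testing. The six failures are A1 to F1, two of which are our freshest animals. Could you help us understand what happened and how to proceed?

The likeliest explanation is that those six samples leaked or dried out when the film lifted. A1 to F1 lie together along one edge, and their good results before dispatch, with two of your freshest animals among them, argue strongly against tissue condition. An unassigned DIN here means there was too little signal to score, and does not show that the DNA was degraded.

Pressure and temperature changes in flight can loosen adhesive film. If liquid escaped, topping up would have diluted what remained. If it only evaporated, the DNA should still be there, but may not have redissolved before testing, as long DNA dissolves slowly. A loading error affecting adjacent wells is less likely, and a repeat run would reveal it.

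The first step is to confirm which edge lifted, which wells were topped up and by how much. The six should then be resealed, spun down, warmed at 37 °C for 30 to 60 minutes and left overnight at 4 °C, followed by gentle mixing and a Qubit reading. Any above about 10 ng/µL can be rerun for a DIN. If readings remain very low, the DNA has been lost, and retained aliquots or new extracts are the best solution. For irreplaceable samples, concentrating the remainder for a low-input library may work.

Leakage also raises the possibility of transfer between wells, which a DIN cannot detect. I would therefore replace the six if you have spare material, along with any others under the lifted film, checking G1, H1 and column 2 particularly. Passing samples whose seals held can proceed, while any used from the affected area should be checked for mixed genotypes after sequencing.

Please send replacements in individual low-binding screw-cap tubes with O-rings, on cold packs, and keep a portion of each. Including your Qubit readings, volumes and gel image will allow a direct comparison on arrival.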